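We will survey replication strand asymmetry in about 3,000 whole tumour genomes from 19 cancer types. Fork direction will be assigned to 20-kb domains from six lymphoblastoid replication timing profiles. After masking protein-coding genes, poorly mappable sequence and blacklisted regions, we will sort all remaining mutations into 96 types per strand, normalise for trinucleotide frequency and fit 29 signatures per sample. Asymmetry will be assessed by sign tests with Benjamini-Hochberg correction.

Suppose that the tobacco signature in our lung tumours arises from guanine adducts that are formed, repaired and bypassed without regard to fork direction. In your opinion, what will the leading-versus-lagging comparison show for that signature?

Let's draw a fork and put guanine adducts on both templates. If formation, repair and bypass all ignore fork direction, each template yields the same mutation rate per available guanine. Trinucleotide normalisation handles unequal base composition, so our starting expectation is a ratio of one.

Now, what does this method assume? Timing slopes describe fork direction best in the cells where they were measured, here lymphoblastoid cells, and we are borrowing them for lung. Much of the timing programme is shared, but some domains will be mislabelled. Swapping labels between two equal rates leaves them equal, so this could weaken a real asymmetry but cannot create one here.

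We also need nothing else strand-specific to line up with the forks. Tobacco adducts deserve a look, because transcription-coupled repair removes them from the transcribed strand, and transcription tends to run with replication. Masking protein-coding genes removes most strongly transcribed sequence, but leaves some non-coding transcription.

Let's size that remainder roughly. If 5–10% of retained sequence is appreciably transcribed, with a 20% strand bias and a net co-orientation with our fork labels of 10–20%, we get an overall bias of 0.1–0.4%. A tumour with 10,000 usable tobacco mutations has about 2% counting noise in its strand ratio, before fitting adds more. The sign test would see only a slight departure from an even split, and would generally need several hundred or more such tumours to detect it. Only our lung subset counts here, not all 3,000 genomes.

So we should expect essentially equal leading and lagging contributions for the tobacco signature, with tumours falling on both sides and most likely no significant asymmetry after correction. If a tiny bias did reach significance, we would mask non-coding transcripts too before attributing it to replication.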